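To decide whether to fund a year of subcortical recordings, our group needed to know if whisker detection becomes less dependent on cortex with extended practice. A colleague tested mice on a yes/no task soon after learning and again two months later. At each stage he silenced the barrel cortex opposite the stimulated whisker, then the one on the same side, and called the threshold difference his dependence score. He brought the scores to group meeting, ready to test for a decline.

The review concluded that the scores could not yet justify the recordings. Opposite-side silencing can bias mice toward "no", and same-side silencing toward "yes", so each score may contain two biases on top of a much smaller sensory loss. If practice merely weakened those biases, the score would fall and falsely suggest that detection had moved out of cortex. Refitting the existing sessions would not settle it, since unilateral data can hide a modest sensitivity change.

He was advised to test early and late animals with contralateral, ipsilateral, bilateral and laser-off trials at all amplitudes, including zero. Light per site should match, and recordings should confirm comparable suppression at both stages.

He should then fit logit P(yes) = b0 + b1 × amplitude. Because published findings conflict, he must check at each stage that the unilateral shifts in b0 and false alarms cancel bilaterally. If they do, the new score is laser-off b1 minus bilateral b1. The funding decision should rest on how that score changes, in a cohort sized for small effects.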